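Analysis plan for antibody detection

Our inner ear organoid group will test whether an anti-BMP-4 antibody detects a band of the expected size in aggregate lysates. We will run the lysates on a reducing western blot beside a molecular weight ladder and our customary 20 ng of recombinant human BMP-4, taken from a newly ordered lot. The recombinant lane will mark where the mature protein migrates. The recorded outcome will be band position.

We will load the customary amount. A new lot matters when BMP-4 is used to induce otic tissue, where the effective dose may shift severalfold or more. That use calls for titration toward a day 3 epithelium of about 36 µm, checked by day 21 otic staining because labs' results disagree. In this experiment, the protein only marks a position on a gel, and no living cells respond to it. We will therefore run the blot without a cell titration and estimate band sizes against the ladder.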